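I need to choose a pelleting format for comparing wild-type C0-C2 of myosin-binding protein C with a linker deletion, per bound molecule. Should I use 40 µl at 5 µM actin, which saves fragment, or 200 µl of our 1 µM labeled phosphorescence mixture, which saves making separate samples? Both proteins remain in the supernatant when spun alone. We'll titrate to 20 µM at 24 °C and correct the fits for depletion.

A deletion raises fears of aggregates in the pellet, but neither protein sediments alone. The more consequential difference is that one format observes binding where you measure function, while the other requires you to calculate across a change in conditions. Apparent constants can shift with the circumstances of measurement, however convincing the original curve looks.

With the small samples, you'd be trusting Kd and Bmax at one fifth of the actin concentration that produced them. A fragment of this protein can then bind only about half of what you calculate, even though a close relative is predicted well. There's little evidence on how often this happens, and its cause is unknown. If your deletion were affected, both its effect per molecule and its fitted cooperativity would be roughly halved, and you'd wrongly credit the linker with transmitting restriction along the filament.

Take the 200 µl format, which puts just as much actin in each tube. Use it for both proteins, because the transfer can fail for one construct alone, and depletion correction cannot replace measuring occupancy under the functional conditions. Keep the label, phalloidin and buffer exactly as in the cuvette, spin at 24 °C, and include points all the way to 20 µM. Still correct for depletion when fitting, and take the molecules bound per protomer solely from these samples when you compare the two proteins.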